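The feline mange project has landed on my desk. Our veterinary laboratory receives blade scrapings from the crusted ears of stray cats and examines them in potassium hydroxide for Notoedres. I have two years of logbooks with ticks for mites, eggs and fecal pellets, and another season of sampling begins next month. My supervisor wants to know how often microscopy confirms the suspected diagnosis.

Before adding up ticks, I need to think about what earns one. These mites burrow, so the blade that digs them out can also cut them, and their eggs leave shells on hatching. A slide holding only such remains could have been searched perfectly and logged as blank. With human scabies, that may hide as many as one positive in three. Support for that number is slim, and cats may differ, so I won't use it to adjust anything.

My main job is to give the new log five defined entries:

1. I'll call something a mite when its mouthparts and most of its body share a field.
2. An egg must have an unbroken shell.
3. A mite fragment is a piece with mouthparts, a body piece without them, or a leg by itself.
4. An eggshell fragment is a split shell still joined, a separate half, a thin sliver or an uneven scrap.
5. Pellets qualify only when heaped, and two experienced colleagues must agree if that is all we find.

I'll teach these from Notoedres reference pictures, then have whole mounts scanned at 100×. Crust could easily pass for slivers or scraps, so those get a photograph and another pair of eyes before disposal.

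My headline figure will be slides with any accepted entry over slides examined. Next to it goes the figure from entries 1, 2 and 5, and the difference is what fragments add here. A third figure, omitting positives that rest solely on slivers or scraps, will show how much hangs on the shakiest calls.

As for the logbooks, I'll ask whoever kept them how they scored pieces, and reread any surviving slides. If pieces were dependably ticked, the totals escape this problem. Failing that, and without slides, I'll label the old proportion a lower bound, describe the other cats as having none of the three features recorded, and note that fragments weren't listed separately. Even under the new scheme, I can't declare a cat free of mange from a negative slide.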